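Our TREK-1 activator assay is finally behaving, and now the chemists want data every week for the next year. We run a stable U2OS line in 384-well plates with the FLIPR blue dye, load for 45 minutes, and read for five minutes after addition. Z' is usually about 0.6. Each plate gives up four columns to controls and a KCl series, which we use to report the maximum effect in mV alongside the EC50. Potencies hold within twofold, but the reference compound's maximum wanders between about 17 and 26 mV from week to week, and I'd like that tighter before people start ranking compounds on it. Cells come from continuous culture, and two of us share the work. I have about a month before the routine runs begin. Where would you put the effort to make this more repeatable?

I'd put most of the effort into a frozen bank of assay-ready cells. The maximum hyperpolarisation depends on resting potential and channel expression, both of which drift in continuous culture.

1. Freeze a year's supply plus spare from one expansion, then fix the seeding density and time from thaw to assay.
2. Rank compounds as a percentage of the reference maximum on the same plate. Keep mV as secondary, since hyperpolarisation probably extrapolates beyond your KCl standards.
3. Reserve single lots of dye and serum, aliquot the reference, and standardise temperature, buffer pH, potassium and dispensing speed. TREK-1 responds to heat, pH and stretch.
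4. Both run identical plates on three days to expose operator effects and set acceptance limits.

Meanwhile, replot old runs as raw percentage change. If that is steady, the calibration is what's wandering. A Nernst conversion needs potassium to dominate the potential, so fit only standards above 10 mM and track the slope, since a shallower one inflates your mV.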